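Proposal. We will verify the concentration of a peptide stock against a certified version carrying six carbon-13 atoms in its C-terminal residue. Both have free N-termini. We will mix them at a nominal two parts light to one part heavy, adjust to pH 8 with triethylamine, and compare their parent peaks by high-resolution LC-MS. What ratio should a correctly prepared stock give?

Review. A reagent meets the analyte before detection, and such steps can generate forms that were never in the sample. PCR of an unspliced plant RNA sequence, for example, can yield a product of spliced size, probably because of hairpins. Here, acetaldehyde present even in fresh triethylamine may convert some peptide to an N-terminal adduct 26 Da heavier, lowering the parent signal.

To bias your answer, however, that loss must differ between the two forms. They are chemically equivalent and share a tube before the base arrives, so each loses the same fraction. Their adducts also fall well clear of both parent peaks.

Expect 2:1. Pretreating the base with a primary amine would suppress adducts without changing that ratio. Use ordinary triethylamine, divide the light area by the heavy, and multiply by the standard's concentration.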